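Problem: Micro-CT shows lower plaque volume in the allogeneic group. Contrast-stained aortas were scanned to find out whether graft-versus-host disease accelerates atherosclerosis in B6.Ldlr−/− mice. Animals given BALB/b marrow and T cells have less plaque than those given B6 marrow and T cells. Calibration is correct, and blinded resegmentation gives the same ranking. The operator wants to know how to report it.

Do not report protection. Whatever the instrument, switching donors also switches the plaque-building macrophages, and BALB resistance may more than offset T-cell damage. Scan a new cohort given BALB/b marrow with or without T cells, and subtract the mean volume without them from the mean with them. A positive difference indicates harm, even if both groups fall below B6. Run the equivalent B6 pair solely to test whether the increase needs a mismatch. Findings vary between laboratories, so check the suspected donor effect by comparing your marrow-only groups.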